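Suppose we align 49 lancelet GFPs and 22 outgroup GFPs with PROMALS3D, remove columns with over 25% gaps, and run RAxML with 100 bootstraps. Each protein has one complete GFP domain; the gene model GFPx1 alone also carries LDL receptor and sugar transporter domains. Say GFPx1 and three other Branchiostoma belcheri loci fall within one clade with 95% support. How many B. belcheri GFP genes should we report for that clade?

The LDL receptor and sugar transporter domains in GFPx1 stand out, because that combination suggests that the annotation may have joined a GFP gene to its neighbours. This would affect the count if the extra sequence had pulled GFPx1 into the wrong clade, or if the model did not contribute exactly one GFP gene.

Neither applies here. Only one of the 71 sequences has those domains, so their columns are about 99% gaps and are removed by the 25% filter before RAxML sees them. GFPx1 is placed by its GFP domain, just like the other proteins. It also contains exactly one complete GFP domain, so splitting the model would still leave one GFP gene at that locus. Whether the fusion is real changes the description of the protein, but leaves its placement and the tally intact.

We should report four B. belcheri GFP genes in the clade, which has 95% bootstrap support: GFPx1 and the three other loci.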